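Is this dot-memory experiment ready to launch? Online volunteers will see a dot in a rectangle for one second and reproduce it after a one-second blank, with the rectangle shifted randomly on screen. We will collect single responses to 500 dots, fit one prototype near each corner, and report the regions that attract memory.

**Best answer:** You might fear that people will just park the cursor on the dot, but shifting the rectangle defeats that.

My concern is that your analysis specifies part of its own answer. When a model's form is dictated, whatever it omits distorts the parameters that can still move. Chemists meet this when plastic absorbs a pollutant in an initial burst: a single exponential forced through zero inflates its rate constant, yet looks like a good fit.

You have dictated one point per corner. Attraction along an edge will be credited to those points, and you will report four regions however many exist.

So it isn't ready. Corner prototypes can undercount just as quadrant centres can. Measure the whole density by making each response the next person's stimulus, in about 500 randomly started chains of about 20 steps, longer if the map is still changing. Expect ridges and peaks of unequal strength near edges and vertices. Smooth at about 0.025 of image size, count only peaks that survive other widths and a split of the chains, and state your exposure, since briefer viewing simplifies the map.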